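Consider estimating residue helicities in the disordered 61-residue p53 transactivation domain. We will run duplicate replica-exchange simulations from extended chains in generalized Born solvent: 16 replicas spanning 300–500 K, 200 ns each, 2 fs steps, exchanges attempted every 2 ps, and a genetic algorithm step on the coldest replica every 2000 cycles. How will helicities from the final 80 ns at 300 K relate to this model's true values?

A chain starting extended in implicit solvent has no water molecules to displace, so it should relax into a coil within roughly nanoseconds. It then passes through 100,000 exchange cycles, wandering between temperatures. Near the hot end its short helices melt and its contacts loosen, and on cooling they form afresh.

The first risk is that the chain still remembers its start when measurement begins. That would require local backbone states to persist through 120 ns, including visits to high temperatures. This is unlikely for short, marginally stable helices, provided that replicas travel along the ladder. Compact arrangements and long-range contacts can last longer and add noise to local helicity, but they need not be exhaustively sampled for useful residue averages. Because both runs start extended, their agreement is less informative without also checking for drift between the two halves of the final window.

The second risk is the genetic algorithm step, which need not preserve detailed balance and acts at the very temperature being analysed. It occurs every 4 ns, giving 50 events per run and 20 in the measured window. Since the 16 chains take turns being coldest, each experiences one roughly every 64 ns on average. A strained product tends to move up the ladder quickly and melt, and 2,000 ordinary exchange cycles separate interventions. Substantial bias would require the move repeatedly to create unrepresentative, low-energy structures that linger at 300 K for nanoseconds. That is possible, and a run without the move would test it, but a small perturbation is more likely.

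The helicities should therefore approximate the model's equilibrium values, locating the same partially helical segments, with rough uncertainties of several percentage points and perhaps ten in the slowest segments. They are not guaranteed to be exactly Boltzmann-weighted, but a large systematic offset is not expected.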